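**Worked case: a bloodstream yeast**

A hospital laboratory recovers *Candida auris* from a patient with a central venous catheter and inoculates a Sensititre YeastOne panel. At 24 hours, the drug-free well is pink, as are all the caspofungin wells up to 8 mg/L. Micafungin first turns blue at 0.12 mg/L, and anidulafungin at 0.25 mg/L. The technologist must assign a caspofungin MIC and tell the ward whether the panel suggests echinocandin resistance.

Pink indicates metabolic activity and does not prove uninhibited growth. Both *FKS1* mutants and some wild-type isolates color an entire caspofungin row, so reporting "above 8 mg/L" from color risks false resistance.

An all-pink row is therefore read as follows.

1. View the well bottoms in a magnifying mirror.
2. Disregarding color, find the lowest concentration with about 50% less growth than the drug-free well.
3. Record it as a growth-based MIC. Assign an off-scale value only when no well qualifies.

Resistance is then assessed with micafungin and anidulafungin, which retain their color endpoints because growth reading increases false susceptibility. A value above 0.25 mg/L for either warrants *FKS1* sequencing or confirmatory testing. The tentative CDC breakpoint of 4 mg/L lets many mutants pass on this panel. In the present case, neither drug exceeds the screening value, which favors a wild-type isolate.

The growth endpoint is subjective and off-label, and both it and the screening value rest on limited evidence. Laboratories should verify them against reference microdilution and isolates of known genotype.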